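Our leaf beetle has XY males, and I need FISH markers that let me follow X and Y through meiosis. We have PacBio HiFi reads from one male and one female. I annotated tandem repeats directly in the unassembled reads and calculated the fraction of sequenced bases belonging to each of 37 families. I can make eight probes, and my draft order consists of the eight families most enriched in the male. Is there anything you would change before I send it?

Reassign at least four probes to highly and moderately abundant families, whatever their sex bias. Long-read totals still combine all chromosomes, so autosomal copies can swamp Y enrichment, and different positions on X and Y go unseen. Even a huge male excess may be one beetle's autosomal variant.

Use the rest for families with male/female ratios ≥ 2 or < 0.75, or no female reads. Start with the most abundant, keeping rare, strongly male-biased ones as possible Y-only markers. Then compare signal locations in several beetles of each sex.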